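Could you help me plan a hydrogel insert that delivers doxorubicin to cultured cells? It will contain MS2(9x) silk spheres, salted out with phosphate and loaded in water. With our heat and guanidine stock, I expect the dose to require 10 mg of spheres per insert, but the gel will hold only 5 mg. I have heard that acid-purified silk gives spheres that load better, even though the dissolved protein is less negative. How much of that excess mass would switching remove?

It should remove most of the excess, but not all. Acid-route spheres load about 1.7 times as much doxorubicin, so your 10 mg would become roughly 6 mg. That factor applies to one batch and sphere recipe, so confirm it before casting inserts.

Purify by propionic acid extraction and anion exchange, then check for nucleic acid by A260/A280 or a dye. The gain probably comes from altered packing that makes the spheres more negative, but this route skips DNase, and leftover nucleic acid would also bind drug. If you find any, try nuclease, remove the fragments, and see how much advantage remains.

Mix one volume of 10 mg/ml silk with ten of 2 M potassium phosphate, pH 8. After 2 hours at room temperature, dialyze overnight against water. Incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml drug. Multiply the fall in supernatant concentration by volume and divide by sphere mass to get loading. Measure release from the gel separately.

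Switch stocks, and plan on an insert about a fifth larger.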